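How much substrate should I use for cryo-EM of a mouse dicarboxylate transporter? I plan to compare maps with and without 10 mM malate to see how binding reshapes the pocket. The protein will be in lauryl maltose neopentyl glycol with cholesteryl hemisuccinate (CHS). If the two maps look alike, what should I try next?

Most people would add more malate, but excess ligand doesn't guarantee an available pocket. In the Arabidopsis channel ALMT9 in detergent, the succinate end of roughly 20 µM CHS occupies malate sites despite 10 mM malate, and the classes match those without ligand.

Your transporter may behave differently, so check the pocket for succinate density joined to a sterol in any CHS map you obtain. As a starting point, omit CHS from solubilization onward, freeze with and without malate, and classify both sets equally on density around the pocket.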